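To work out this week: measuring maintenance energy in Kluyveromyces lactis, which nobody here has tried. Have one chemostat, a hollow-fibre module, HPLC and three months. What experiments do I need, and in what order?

I'd run a glucose-limited chemostat series first, then a retentostat. The series gives you the maximum yield, while retention pins down maintenance, which is often too small to estimate well from chemostats alone.

Spend weeks 1 and 2 on a batch growth curve, pump and HPLC calibration, and a sterile test of the hollow-fibre loop. Use defined medium with ample nicotinic acid, which K. lactis requires, at 30°C and pH 5, with dissolved oxygen above 30%.

In weeks 3 to 5, feed 7.5 g/L glucose at dilution rates of 0.2, 0.1, 0.05 and 0.025/h, allowing five volume changes each. Measure dry weight, feed and residual glucose, and by-products, filtering samples immediately. Plot specific glucose uptake against growth rate. The slope is the reciprocal of maximum yield, and the intercept is your first maintenance estimate.

In weeks 6 to 9, bring a fresh chemostat to steady state at 0.025/h, then retain the cells, measuring dry weight and viability every two days. Fit maintenance to the accumulation of viable biomass, correcting for sampling. Keep the loop short and fast so cells don't run out of oxygen, and plate the permeate for leaks.

Use the remaining weeks for an independent repeat, starting retention at the same chemostat age, about seven volume changes. This is a precaution for K. lactis, since a longer slow chemostat phase can raise subsequent maintenance in Pichia. If the module fouls, add chemostat points at 0.015 and 0.01/h instead. Report glucose per gram per hour, since converting to ATP requires an assumed P/O ratio.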